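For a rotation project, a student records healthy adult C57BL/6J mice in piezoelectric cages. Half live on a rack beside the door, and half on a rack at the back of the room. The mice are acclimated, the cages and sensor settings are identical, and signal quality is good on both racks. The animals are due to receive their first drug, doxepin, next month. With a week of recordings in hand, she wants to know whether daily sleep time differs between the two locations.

Question 1. When can a piezo comparison give a misleading answer about sleep duration?

It can mislead when a treatment changes how wakefulness looks to the sensor. Sedatives can keep an awake mouse still and breathing regularly, adding false sleep by an amount that depends on the drug. Matching sleep across drugs then requires EEG/EMG.

Question 2. Does that apply to this week's recordings?

It does not, because dosing has not begun. Both groups are undrugged mice of one strain, measured with the same equipment, so sedation cannot inflate either total. Piezo scoring is imperfect, but nothing here suggests that its errors differ between the groups. She can use the scores without implanting electrodes.

Question 3. How should she answer her question?

She should average daily sleep over the week for each mouse, treating the mouse as the unit of analysis. She then reports the difference between the two rack means with a confidence interval, for example by Welch's method. Separate light-phase and dark-phase summaries will show when any difference occurs.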